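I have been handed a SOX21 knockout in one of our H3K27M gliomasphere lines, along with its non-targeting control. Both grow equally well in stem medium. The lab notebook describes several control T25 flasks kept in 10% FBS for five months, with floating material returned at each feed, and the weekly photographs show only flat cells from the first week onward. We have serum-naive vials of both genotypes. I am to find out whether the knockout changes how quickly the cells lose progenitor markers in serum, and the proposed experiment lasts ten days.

Is ten days enough? It would not be in a line whose controls flatten, die back for two or three weeks and then regrow floating spheres. There, the genotypes can look alike early and separate sharply later. I would have to stay in serum for four to five weeks, count the new spheres, and analyze them apart from the attached cells.

But our controls have already spent five months in serum without making spheres. The flasks were large enough to hold rare resistant cells, and nobody was aspirating the floaters away. This line offers no late regrowth for a knockout to abolish, so waiting would leave me comparing zero with zero. The ordinary time course suits the question, and I will run it as proposed.

1. I will thaw the serum-naive vials, recover both genotypes in stem medium, and confirm the knockout by western blot.
2. I will dissociate the spheres, save baseline samples, and seed 40,000 cells/cm² in DMEM/F-12 with 10% FBS, without B27 or growth factors. Each harvest gets its own vessel, with a matching culture in stem medium.
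3. I will feed twice weekly and record attachment and viability on days 3, 7 and 10.
4. On those days I will collect RNA and protein, then measure OLIG1 and FN1 transcripts and SOX21 protein. The blot will tell me whether the controls are switching the factor off themselves.
5. I will run three independent experiments and compare each genotype's change from its own baseline.
6. If the rates differ, I will restore a guide-resistant copy of SOX21 to check specificity.

The result will describe the speed of early marker loss in this line, which is what I was asked to measure. I can thaw the cells tomorrow.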